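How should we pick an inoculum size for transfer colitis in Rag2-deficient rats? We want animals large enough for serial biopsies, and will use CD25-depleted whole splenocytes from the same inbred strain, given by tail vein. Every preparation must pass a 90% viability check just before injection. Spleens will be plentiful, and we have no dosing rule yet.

Many would fret about cells dying during depletion, but your viability check covers that.

The harder matter is choosing a quantity of several cell types at once. When they cooperate to generate suppression, success can hinge on how many there are, so the dose-response curve may rise and then fall.

Your preparation retains conventional CD4 cells, B cells and probably CD25−Foxp3+ cells. In Rag2-deficient mice, this trio restores regulation when conventional cells number about 6 million. Hence 40 million splenocytes can leave mice healthy although 20 million cause severe disease. Rats may or may not follow, but one ample dose could falsely persuade you that they resist colitis.

Don't simply scale by body weight. Pilot three or four twofold steps, recording absolute subset doses from CD4, CD25, Foxp3 and B cell stains. Add a B-cell-depleted arm matched to the top CD4 dose, and examine histology at a fixed time, initially around four weeks. Disease in that arm alongside healthy top-dose rats would point to the same reversal. Adopt whichever dose consistently inflames the colon, even if it is the lowest.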